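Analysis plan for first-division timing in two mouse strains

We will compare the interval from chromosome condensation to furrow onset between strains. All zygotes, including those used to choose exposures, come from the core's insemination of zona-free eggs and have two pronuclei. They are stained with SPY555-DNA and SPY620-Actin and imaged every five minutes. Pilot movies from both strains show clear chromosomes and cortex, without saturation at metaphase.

Staining and acquisition will proceed as piloted. A change would be worth considering if zygotes entered the dyes still enclosed in the zona pellucida, since they reportedly label more weakly that way, or if exposures chosen on enclosed embryos were applied to bare ones. Here the zona was already absent at fertilization in both pilot and experimental material. An acid Tyrode's step before staining would have nothing to dissolve, and the signal is already adequate.

A scorer unaware of strain will mark the first frame showing condensation and the first showing a furrow. The interval in minutes will be the difference in frame number multiplied by five. Embryos that never divide will be counted and reported separately for each strain.

We will average intervals within each egg donor and report the difference between strain means with a 95% confidence interval, treating donors as the independent units. Both strains will be represented in every session. Unstained siblings from the same inseminations will provide the reference for detecting delays caused by dye or light.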